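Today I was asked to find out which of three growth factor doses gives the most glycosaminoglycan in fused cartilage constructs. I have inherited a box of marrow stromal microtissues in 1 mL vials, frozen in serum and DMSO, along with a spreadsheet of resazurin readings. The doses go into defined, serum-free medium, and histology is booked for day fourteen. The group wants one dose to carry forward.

My ranking will mean little if every construct starts with damaged joints. I would ordinarily tip the vials into the defined medium, but that strips away protein along with DMSO and can kill the outermost cells, probably by oncotic shock. Those cells would end up inside the constructs as lasting, glycosaminoglycan-poor seams. I might then blame weak staining on an inadequate dose. A good overall viability would not reassure me, since a thin rind holds few cells, and resazurin cannot locate the damage.

So I will warm all solutions, thaw at 37 °C, and wash each vial in 10 mL of DMSO-free medium with 90% serum. Next come five minutes at 50% serum, five at 10%, and a wash and resuspension in defined medium. Only then will I assign doses and fuse at 2% oxygen.

Support for this is slim, so I need a matched pilot of stepped, directly diluted and never-frozen material, with confocal live/dead imaging and day-fourteen Alcian blue. I should remember that stromal constructs may stay slightly pale even after careful washing.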